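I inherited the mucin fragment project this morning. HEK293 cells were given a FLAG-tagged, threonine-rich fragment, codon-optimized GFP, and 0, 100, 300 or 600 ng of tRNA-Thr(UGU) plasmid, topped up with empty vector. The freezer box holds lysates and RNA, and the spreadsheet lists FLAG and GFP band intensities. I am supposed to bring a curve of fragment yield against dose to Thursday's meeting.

What catches my eye is that GFP was translated in the very cells whose threonine tRNA supply we increased. Its threonine codons nearly all end in C, so on paper it should ignore the UGU tRNA. In HEK293 cells I should nevertheless expect it to rise. Optimized codons do not guarantee plentiful tRNA. A modified wobble uridine might also read those codons, though that idea is borrowed from yeast.

FLAG/GFP would shrink the answer by whatever factor GFP gains. If GFP doubles, I lose half the fold change. Replacing that denominator is my priority.

1. I will check measured tRNA abundance for our cells, since gene counts are unreliable, and tally every threonine codon in both constructs as potentially responsive.
2. I will rerun the lysates with a total protein stain, keeping all signals in the linear range.
3. With F for FLAG and P for total protein, I will calculate [F(dose)/P(dose)] / [F(0)/P(0)]. This is Thursday's curve.
4. I will put GFP through the same calculation and plot it alongside. Only a flat line would justify dividing by it.
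5. I will repeat the doses without the mucin plasmid, since the fragment could itself affect GFP. Unrelated tRNAs will test specificity, each in separate wells because tRNA genes may compete for expression.
6. I will average independent transfections, as the stain says nothing about delivery. If uptake seems to drift with dose, I will measure plasmid DNA in the cells.
7. I will quantify both mRNAs against an endogenous transcript and work out protein per mRNA. Polysome profiles could then support a claim about translation.

If we later add a recoded fragment, I will compare response sizes, because it may gain too. The evidence behind my expectation covers just this tRNA and cell line, and our own GFP curve must supply the magnitude.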